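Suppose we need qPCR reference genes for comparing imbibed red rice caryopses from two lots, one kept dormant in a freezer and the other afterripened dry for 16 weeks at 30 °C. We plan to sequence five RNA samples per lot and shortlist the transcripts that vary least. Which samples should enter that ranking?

The usual approach admits only samples with an RNA Integrity Number (RIN) above 7 or 8, but that may leave just one lot to rank. In one red rice at least, imbibed caryopses afterripened this way germinate fully yet score around 6–7, while dormant ones score 8–9.

Write a sample's score as RIN ≈ D − gA, where D is the dormant value, g is the gap, and A is 1 for afterripened seed and 0 otherwise. With g near 2, filtering on RIN amounts to filtering on A. Stability across lots cannot be judged from the survivors.

We therefore measure g in a side-by-side pilot. If there is a gap, we test whether it depends on the protocol by re-extracting both powders with a second method for starchy seeds. If g vanishes, that method and the ordinary threshold serve for everything.

If g persists, RIN and A move together, so their effects on a candidate cannot be cleanly separated. In that case we arrange for the facility to take values near 6, prepare all ten libraries identically and declare the confound. We rank genes across all ten, and take those with comparable read coverage in both lots forward to qPCR validation.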